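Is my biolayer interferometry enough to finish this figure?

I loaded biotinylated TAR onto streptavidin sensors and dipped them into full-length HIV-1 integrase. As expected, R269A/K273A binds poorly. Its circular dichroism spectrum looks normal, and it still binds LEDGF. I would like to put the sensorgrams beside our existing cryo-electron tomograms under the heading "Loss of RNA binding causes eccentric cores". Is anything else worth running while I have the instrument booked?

Best answer: Add sensors carrying INI1/SMARCB1 residues 183–304. INI1 depends on the same C-terminal residues as TAR, and R269A/K273A, like K264A/K266A, weakens both interactions about equally. LEDGF binds elsewhere, and a folded protein can still lack a contact, so your controls would miss this.

Run both partners at about 100 mM NaCl with subsaturating integrase, subtract reference sensors, and divide each mutant response by the wild-type response. Expect both to drop. In that case your tomograms cannot single out RNA, and the heading should read "Disrupting the shared RNA/INI1 surface alters cores".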